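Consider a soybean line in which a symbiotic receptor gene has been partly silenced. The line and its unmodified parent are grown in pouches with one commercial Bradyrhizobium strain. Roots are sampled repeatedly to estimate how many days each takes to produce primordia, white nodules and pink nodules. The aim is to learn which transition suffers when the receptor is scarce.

Measure both lines with a second, highly compatible strain before assigning a transition. Choose it by parental shoot dry weight under low nitrogen, and apply the strains in parallel at equal density.

To see why, write the mean time to a given stage with strain s as W(s) for the parent and W(s) + A + I(s) for the silenced line. Here A is the lag with the highly compatible partner, and I(s) is the further lag peculiar to the silenced line with strain s.

Subtracting the control gives D(s) = A + I(s). One strain thus supplies one equation with two unknowns. More pouches only sharpen the sum, and a normal W(s) says nothing about I(s). A large I(s) at initiation can make a mainly late defect look early.

For the compatible partner, I is zero by definition, so I(commercial) = D(commercial) − D(compatible). Estimate this contrast and its confidence interval at each stage. Report lags that change as strain-dependent, and attribute shared ones to silencing under these conditions. The supporting evidence is limited and comes from Medicago, so the contrast must be measured in soybean.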